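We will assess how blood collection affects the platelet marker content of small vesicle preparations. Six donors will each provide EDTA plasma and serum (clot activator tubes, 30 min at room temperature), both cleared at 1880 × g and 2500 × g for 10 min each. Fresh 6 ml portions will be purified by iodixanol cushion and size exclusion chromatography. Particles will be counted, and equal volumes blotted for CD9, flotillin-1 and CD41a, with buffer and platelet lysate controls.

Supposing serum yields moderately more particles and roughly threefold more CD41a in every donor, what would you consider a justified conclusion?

You would be justified in concluding that serum gives small vesicle preparations with substantially more platelet-derived material than EDTA plasma under this protocol. The most likely explanation is vesicle release from platelets activated during clotting, and plasma is the better choice when that contribution is unwanted.

CD41a is a platelet and megakaryocyte marker, so its increase points to the source of the extra material. Each donor serves as their own control, and both samples have the same starting volume, clearing spins and purification. A roughly threefold difference in the same direction in all six donors is convincing, provided the bands are within the blot's linear range. Equal-volume loading is appropriate because it compares recovery from the same amount of starting fluid.

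The clot could trap some vesicles, but that would lower recovery from serum. You would be seeing more particles and more CD41a despite any such loss, so trapping cannot explain the result and would at most make you underestimate the release during clotting.

The smaller rise in particle number is also consistent with this reading. Counts include non-platelet vesicles and residual lipoproteins, so the platelet-derived subset can triple while the total increases only moderately. CD9 would probably rise too, since platelets carry it abundantly. Report the paired serum-to-plasma ratios for each donor, describing the finding as roughly threefold more CD41a recovered per volume of starting material.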